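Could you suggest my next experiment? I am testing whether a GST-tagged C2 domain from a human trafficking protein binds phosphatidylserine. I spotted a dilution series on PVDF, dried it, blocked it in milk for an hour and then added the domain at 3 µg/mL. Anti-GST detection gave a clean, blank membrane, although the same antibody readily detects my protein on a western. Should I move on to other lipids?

Keep phosphatidylserine for now, because blocking first can produce a false negative. Milk proteins may bury the small head groups before your domain reaches them.

Spot and dry two new strips. Mix the domain at 3 µg/mL into freshly made 5% skimmed milk in PBS with 0.1% Tween 20, and drop one strip directly in, unblocked. The evidence for this change is narrow, so pre-block the other for comparison. Give both 1.5 hours with protein at room temperature, then wash, probe and image them together. Verify any binding with liposomes.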